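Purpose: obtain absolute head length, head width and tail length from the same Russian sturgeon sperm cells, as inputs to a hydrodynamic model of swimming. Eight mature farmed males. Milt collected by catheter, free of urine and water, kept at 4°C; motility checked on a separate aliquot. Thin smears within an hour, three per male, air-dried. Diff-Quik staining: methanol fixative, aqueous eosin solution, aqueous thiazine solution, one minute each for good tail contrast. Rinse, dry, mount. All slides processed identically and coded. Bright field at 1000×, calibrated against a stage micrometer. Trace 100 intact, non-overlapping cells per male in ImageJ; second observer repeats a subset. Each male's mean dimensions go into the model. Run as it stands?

The model requires the dimensions of a hydrated, swimming cell, so the test is whether the traced outlines would represent that cell.

Clean collection and cold storage limit premature activation and osmotic damage. The aqueous stains might seem hazardous for sperm that activate in fresh water, but they follow drying and methanol fixation, when the cells can no longer be activated. The micrometer establishes the scale, coding and a second observer address tracing bias, and 100 cells reduce the standard error of each male's mean to roughly a tenth of the cell-to-cell standard deviation.

If the preparation preserved size, the result would be tight, reproducible means with good agreement between observers. If it changed every head by a similar proportion, the result would look exactly the same. Such a change is physically likely, because air-drying removes water and flattens cells against the glass, methanol extracts lipids and shrinks tissue, and aqueous staining can partly swell it again. These effects cannot be assumed to cancel. Nor need they act equally on the elongated head, its acrosome and the axoneme-supported tail, so even the proportions may shift.

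No listed check would detect this. The micrometer is not processed with the cells, both observers see the same altered material, and the motility aliquot supplies no dimensions. Identical processing helps when comparing males, but a shared bias passes directly into absolute inputs. For illustration, a 15% reduction in both head dimensions would lower head drag by about 15% and head volume by nearly 40%. The actual distortion is unknown, so no correction factor can be assumed.

A way to avoid it is already available. Sturgeon sperm remain essentially immotile in their own seminal plasma, so they can be imaged hydrated and unfixed. Phase contrast or differential interference contrast can show the tail without stain, allowing all three measurements on the same cell. Head width will still be limited by optical resolution, as it would be in a smear.

The protocol should therefore not be run as it stands. Keep the sampling, calibration and coding, but take the model inputs from fresh cells diluted in their own seminal plasma, imaged with contrast optics in a shallow, sealed chamber that does not compress the heads.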